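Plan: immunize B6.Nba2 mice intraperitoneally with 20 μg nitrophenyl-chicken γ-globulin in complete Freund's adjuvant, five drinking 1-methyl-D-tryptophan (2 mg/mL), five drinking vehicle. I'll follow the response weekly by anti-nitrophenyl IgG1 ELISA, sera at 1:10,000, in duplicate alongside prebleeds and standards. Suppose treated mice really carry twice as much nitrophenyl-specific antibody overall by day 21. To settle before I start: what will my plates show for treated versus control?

The obvious expectation is that prebleeds sit near background, both groups rise over the first two to three weeks, and treated mice reach about twice the control value by day 21.

What could undo this is that I detect only IgG1, while the doubling is in total antibody. Complete Freund's adjuvant also induces IgG2b and IgG2c, and an increase confined to those would be invisible. However, IgG1 is normally the leading isotype against this hapten-protein conjugate, even with this adjuvant. If it makes up roughly half or more of the response, everything else would have to at least triple while IgG1 stayed flat. That would take a strongly selective shift, which I have no particular reason to assume.

The straightforward expectation holds. I'll convert absorbances to concentrations within the range of my standards, since doubling antibody need not double absorbance. Individual mice may overlap with five per group, but treated wells should be darker on average at day 21, corresponding to roughly twice as much anti-nitrophenyl IgG1.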